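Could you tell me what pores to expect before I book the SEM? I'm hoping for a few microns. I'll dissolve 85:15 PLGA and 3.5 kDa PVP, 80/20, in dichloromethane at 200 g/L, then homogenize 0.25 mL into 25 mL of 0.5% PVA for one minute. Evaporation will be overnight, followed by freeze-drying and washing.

Your proportions make the structure form under very strong drive. That often gives less of what you want than a moderate setting does, because whatever must develop gets disrupted or cut short. In fly salivary glands, a heat-switched gene starts replication neatly after a 35 °C pulse, yet 37 °C delays and scatters it, probably through uneven recovery.

Your overheated pulse is a bath with room to dissolve almost all the dichloromethane. The droplets may set while PVP domains are still minute. That explanation is unproven, but submicron pores are what this blend gives at your 1% oil, so expect to miss your target.

Pore size peaks at 2–2.5% oil to water, somewhat above the estimated saturation of 1–1.5%, and by 3% pores are small or absent. Use 0.5 mL in your 25 mL, and no more than about 0.62 mL. Make that change before your SEM session, because alkaline etching afterwards won't reliably rescue a batch made at 1%.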